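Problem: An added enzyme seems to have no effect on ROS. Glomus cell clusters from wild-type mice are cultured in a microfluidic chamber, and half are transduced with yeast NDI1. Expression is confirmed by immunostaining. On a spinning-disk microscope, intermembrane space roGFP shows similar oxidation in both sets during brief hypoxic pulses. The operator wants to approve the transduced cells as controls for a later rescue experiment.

Action: Repeat the pulses with roGFP targeted to the matrix, which NDI1 faces. Even with complex I present, NDI1 can reverse the normal hypoxic drop in matrix ROS, and matching intermembrane traces will hide this. Divide background-corrected violet-excited fluorescence by blue-excited fluorescence, then subtract the baseline ratio from the hypoxic one. If the change is negative in untreated clusters but positive and reversible in transduced ones, the latter are not neutral controls. This behavior has not been widely tested, so run both sets side by side in your own chamber.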